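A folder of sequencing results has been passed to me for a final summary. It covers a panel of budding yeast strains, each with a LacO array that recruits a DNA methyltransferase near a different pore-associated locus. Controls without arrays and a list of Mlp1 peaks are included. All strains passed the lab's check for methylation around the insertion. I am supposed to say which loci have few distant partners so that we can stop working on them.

Before I drop anything, my table needs another column: the distance from each array to the closest Mlp1 peak on either side. Sorting on partner count alone could simply sort the strains by where someone happened to insert the repeats.

I'll flag everything under 6 kb, especially at about 3 kb or less. Those very close arrays can return several times fewer distant contacts than arrays at 6–9 kb, sometimes over ten times fewer. Presumably the pore holds them too still to sample much of the nucleus. Passing our quality check doesn't clear them, because an immobile enzyme can still methylate its own neighborhood.

For each strain I'll total the contacts on other chromosomes or more than 30 kb away, then compare only strains with similar spacing. A flagged strain with a low total gets labeled "unresolved," with a request for a new insertion at 7–9 kb. A low total at that spacing is more believable.

I won't apply a numerical correction. The distance relationship is too loosely established, and local context could matter. Remapping the same locus is how I'll find out.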